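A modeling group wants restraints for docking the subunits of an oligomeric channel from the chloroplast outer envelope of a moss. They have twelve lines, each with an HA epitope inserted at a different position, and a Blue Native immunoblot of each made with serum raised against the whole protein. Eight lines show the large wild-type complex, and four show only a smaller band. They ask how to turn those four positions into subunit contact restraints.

A contact restraint assumes that the insertion broke the complex, so we must first work out whether the data imply that.

Let N be the amount of a species reaching the blot, B the antibody signal per unit of that species, and T the detection threshold. A band appears when

N × B > T.

For a serum, B sums contributions from all epitopes that are both intact and exposed. Insertion can remove some, and assembly can cover others. Thus B may be high for a mutant's small form and low for its full complex. An absent band gives only N ≤ T/B, which says little while B is unknown. Docking directly from these blots could force a harmless surface loop into an interface.

An anti-HA antibody supplies a different B and so a second chance of detection. That value may be low as well, which is why function must be measured separately. The procedure follows.

1. Establish that protein can reach the gel. Check envelope localization, protease accessibility with a protected control, and detergent solubility.
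2. Obtain both signals from one extract on duplicate native blots. Include untagged moss, a null if available, and a functional line tagged elsewhere.
3. Improve detection by titrating each antibody under native conditions and varying the exposure.
4. Measure activity. Seek the wild-type conductance class among at least 100 bilayer insertions from three or more membranes, with a null control for crude fractions, and test complementation. Conductance bears on assembly only if it varies with oligomer size.
5. Investigate conflicts by second-dimension SDS blotting or mass spectrometry of gel slices. These follow logically but have not been validated for this purpose here, so check them on wild type.

Now assign restraints. A specific full-size band with either probe removes a site from the nonassembling set. Retained function without a band leaves it unresolved. Keep only sites where both probes show only smaller forms and function changes accordingly. Make those restraints soft, since insertions can act at a distance, and never weight them by band intensity, which still contains B.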